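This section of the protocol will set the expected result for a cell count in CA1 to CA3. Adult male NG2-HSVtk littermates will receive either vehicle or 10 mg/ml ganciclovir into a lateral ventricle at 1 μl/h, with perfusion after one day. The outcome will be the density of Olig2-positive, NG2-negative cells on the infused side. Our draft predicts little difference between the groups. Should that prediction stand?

Keep the prediction of little change, and compare the groups in the ordinary way.

A forecast of little loss goes wrong when the cells being counted are the NG2 glia themselves. In these rats, this infusion removes roughly 85% of them from the hippocampus in one day and over 99% in two, with substantial neuronal damage, even though they seldom divide at rest. Results for that depletion differ between labs, so we will verify ours by counting NG2+/Olig2+ cells in the same sections from both groups.

Our outcome, however, is restricted to NG2-negative cells of the oligodendrocyte lineage. Mature oligodendrocytes do not express HSVtk, and the Olig2-positive, NG2-negative count holds steady after one day of infusion.

A blinded observer will score both markers in matched fields across CA1 to CA3. We will calculate one density per rat and report the ratio of the ganciclovir mean to the vehicle mean, with a confidence interval. The expected ratio will be entered as approximately 1.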